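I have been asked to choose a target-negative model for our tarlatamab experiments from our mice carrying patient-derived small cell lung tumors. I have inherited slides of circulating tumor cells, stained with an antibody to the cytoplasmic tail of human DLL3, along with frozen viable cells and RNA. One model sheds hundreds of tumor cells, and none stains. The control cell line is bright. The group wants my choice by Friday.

I should stain for DLL3's extracellular domain and sequence the tail-encoding part of its transcript before calling this model negative. Tarlatamab binds outside the cell, while our antibody binds inside. Altered splicing could remove the antibody's site and leave the drug's, so my negative model might respond. The bright control has its own splicing and cannot warn me, and scoring more slides would repeat the same blind spot.

I will thaw untreated cells and stain them without permeabilization, using a validated antibody, preferably against the drug's epitope. I will also amplify and sequence the tail region beside RNA from the bright line, since total transcript counts cannot separate isoforms.

Surface staining with an altered tail would point to a false negative, and I would choose another model. Two negative stains with little transcript would support low expression in these cells. The evidence for this mechanism is slight, so I cannot guess how likely it is. For now, my inventory entry reads, "Cytoplasmic epitope not detected; tarlatamab binding undetermined."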